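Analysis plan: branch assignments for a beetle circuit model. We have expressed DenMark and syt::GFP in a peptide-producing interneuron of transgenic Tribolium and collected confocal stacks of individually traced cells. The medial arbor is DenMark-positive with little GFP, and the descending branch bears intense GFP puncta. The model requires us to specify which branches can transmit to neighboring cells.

Medial output will initially be coded as unknown. Since syt::GFP can predominantly label peptide-containing dense-core vesicles, intense descending puncta do not establish sensitivity to clear-vesicle synapses. We will compare nsyb::GFP with peptide staining in both regions. Medial nsyb::GFP puncta lacking peptide will indicate provisional mixed input and output, whereas DenMark alone will support input. These reporter preferences are inferred from one fly cell class and may differ in beetles. We will therefore verify output by serial-section immunogold electron microscopy, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening.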